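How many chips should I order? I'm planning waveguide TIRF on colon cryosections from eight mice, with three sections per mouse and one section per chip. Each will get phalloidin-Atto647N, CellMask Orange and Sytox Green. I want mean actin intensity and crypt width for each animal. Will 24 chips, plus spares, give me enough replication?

Before counting replicates, look at what they all share, which is a cocktail of stains. If combining reagents adds false signal, every repeat carries it, and averaging just gives you a more precise wrong number.

In your case the addition would be actin label lying on the waveguide, where excitation is strongest, so your intensities could be inflated by an unknown amount. Phalloidin with CellMask produces dense bright spots on these chips, and phalloidin alone doesn't. Nobody knows why, but it happens with Atto565 too, so don't blame Atto647N.

Order 48 plus spares, and cut adjacent pairs. Give one chip of each pair phalloidin at about 1:100 and the other CellMask at 1:2,000, never sharing liquid, with Sytox on both for matching. Take intensity from the first and crypt width from the second. Book extra microscope time for the membrane chips, because CellMask binds the surface and needs bleaching through the waveguide until the background steadies.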